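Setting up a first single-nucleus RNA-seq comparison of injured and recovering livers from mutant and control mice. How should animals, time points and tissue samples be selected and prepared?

I'd start with four mice per genotype at three time points: uninjured, peak injury and early recovery. For acute CCl4, that means vehicle, about 48 hours and day 4. Confirm the timing with a histology pilot, and if money is tight, drop a time point before cutting replicates.

- Use 8 to 12 week old littermates of one sex, with matched tamoxifen exposure if relevant. Dose two spares per injured group, and standardize feeding and harvest time.
- Take the same part of the left lobe, snap-freeze several 30 to 50 mg pieces within minutes, and store at -80°C. Fix an adjacent slice and save serum.
- Check H&E, ALT and deletion before sequencing, using preset exclusion criteria. Include baseline Cyp2e1 staining, since altered toxin activation can mimic altered recovery. Even if it stains, confirm similar peak ALT and necrosis in both genotypes, because some zonation mutants keep a Cyp2e1 band yet escape injury.
- Dounce frozen tissue in ice-cold detergent buffer with RNase inhibitor, filter at 40 µm and spin at 500 g for five minutes. Practice on injured tissue, which yields more debris. If sorting, keep all ploidy peaks.
- Aim for 8,000 to 10,000 nuclei per mouse at about 25,000 read pairs each, mixing groups within every batch.

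Keep mice individually identifiable and compare pseudobulk counts, because the animal is your replicate. If immune cells are the main interest, use single-cell sequencing of fresh nonparenchymal cells instead, as nuclei capture them less well.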